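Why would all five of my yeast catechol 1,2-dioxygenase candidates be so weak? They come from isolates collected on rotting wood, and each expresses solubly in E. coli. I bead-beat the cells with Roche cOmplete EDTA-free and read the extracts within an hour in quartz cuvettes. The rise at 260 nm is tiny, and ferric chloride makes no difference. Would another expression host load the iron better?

Before changing hosts, leave out the protease inhibitors. Your cocktail can reduce this kind of enzyme to a small fraction of its normal activity, and the EDTA-free label does not guarantee compatibility. All five extracts share that exposure. The warning rests on one yeast enzyme, with no established mechanism or dose dependence, so log your readings as inconclusive and test it directly.

Harvest new cells and divide each pellet in two. Break one portion in cold buffer near pH 7.5 with neither cocktail nor EDTA, and the other in the same buffer plus cocktail. Keep working as quickly as you do now. Crude activity can halve in a day at 4°C, and liquid nitrogen can wipe it out. Do not depend on cleaning up existing extracts, as the inhibition may be irreversible.

Run the reactions at 20-25°C with roughly 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5. Include empty vector and a known-active enzyme, remembering that an enzyme from another species may tolerate a buffer that yours cannot.

To obtain U/mL, subtract the empty-vector change in absorbance per minute at 260 nm, multiply by the reaction volume, and divide by (16.8 × path length in cm × lysate volume).

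Then put cocktail back into an aliquot of the clean extract, using the same concentration and contact time as before. If the recovered activity falls again, you have a functional gene and an interfering additive. Recheck everything you previously rejected.

If omission leads to proteolysis, screen individual inhibitors with the same comparison. Alternatively, go directly to a metal-affinity column, which can preserve most activity, then desalt and refrigerate.

Only candidates that stay inactive need work on iron loading, tag location or other substrates. Your ferric chloride result does not exclude poor loading. If you try hydroxyquinol, remember that a true catechol dioxygenase may cleave that too.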